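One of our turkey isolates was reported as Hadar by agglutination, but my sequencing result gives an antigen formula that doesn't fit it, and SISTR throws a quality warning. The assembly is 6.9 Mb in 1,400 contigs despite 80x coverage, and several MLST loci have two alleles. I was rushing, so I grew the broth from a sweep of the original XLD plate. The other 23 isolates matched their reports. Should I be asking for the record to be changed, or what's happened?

Don't ask for a change, because you almost certainly sequenced a mixed culture. Salmonella should assemble at about 4.5 to 5 Mb, and 6.9 Mb with double MLST alleles points to a second strain picked up in the sweep. The antigen formula could combine genes from both.

Restreak, ideally from the stock that was serotyped, and purify a single colony twice. Confirm it by agglutination and resequence, expecting one allele per locus and no SISTR warning.

Meanwhile, run Kraken2 on the existing reads to see whether the extra DNA is from another genus. If it is all Salmonella, type five to ten colonies from the original plate, since the turkey sample may contain a second serovar worth reporting.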